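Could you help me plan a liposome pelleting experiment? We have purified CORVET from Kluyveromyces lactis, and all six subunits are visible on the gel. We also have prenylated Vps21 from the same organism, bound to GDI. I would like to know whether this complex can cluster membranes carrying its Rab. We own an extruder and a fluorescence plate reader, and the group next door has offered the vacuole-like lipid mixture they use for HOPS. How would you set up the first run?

Most people would accept the HOPS mixture, but its 1–2 mol% PI3P can make functional CORVET appear dead. HOPS tolerates a range of lipids, whereas Saccharomyces CORVET needs about 10 mol% PI3P to tether efficiently. That figure rests on limited evidence and is untested in your species, so treat it as a starting point.

1. Mix, in mol%, 37.6 PC, 18 PE, 4.4 PS and 2 PA, all dilinoleoyl, with 18 soy PI, 10 long-chain PI3P, 8 ergosterol, 1 diacylglycerol and 1 fluorescent PE. Keep every component. For the Saccharomyces complex, high PI3P does not make up for palmitoyl-oleoyl chains or a bare dilinoleoyl PC/PE background.
2. Prepare liposomes and extrude them to 100 nm.
3. Add Vps21–GDI at one Rab per 1,000 lipids, with 1 mM GTP and 20 mM EDTA. After 30 minutes at 30 °C, add 25 mM magnesium chloride.
4. Combine 0.17 mM lipid with 100 nM CORVET for 10 minutes at 27 °C. Include tubes with buffer in place of CORVET and tubes without Rab.
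5. Read the fluorescence, spin at 2,500 × g for 5 minutes, and read the supernatant.
6. Calculate the tethered fraction as 1 − (supernatant reading / starting reading). A value clearly above both controls indicates Rab-dependent tethering.

If you can pay for only one batch, make the one above. Otherwise, find out what your complex needs with a PI3P series reaching at least 10 mol%, setting PC to 47.6 minus the PI3P percentage. Hold vesicle size, Rab density and protein concentration steady, since each might move the requirement.

Should the signal be poor, revisit the lipids before repurifying. Your neighbours' HOPS and Ypt7 can verify that the pelleting works, but their success says nothing about whether the membranes suit CORVET.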